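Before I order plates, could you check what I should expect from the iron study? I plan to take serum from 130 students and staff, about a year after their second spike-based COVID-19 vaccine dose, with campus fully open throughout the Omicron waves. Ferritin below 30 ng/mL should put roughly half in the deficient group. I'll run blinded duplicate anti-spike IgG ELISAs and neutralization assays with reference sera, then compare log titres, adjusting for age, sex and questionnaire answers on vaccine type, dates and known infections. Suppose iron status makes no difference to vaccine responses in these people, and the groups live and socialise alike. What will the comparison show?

Anti-spike ELISA and neutralization respond to antibody whether vaccination or infection induced it. A year after the second dose, on a campus open throughout Omicron, many participants will have been boosted by infections, including some the questionnaire misses. This could raise titres severalfold in individuals, but it creates a group difference only if infection is unevenly distributed. With the groups living and socialising alike, it should mainly raise and broaden both distributions.

Ferritin offers another possible link, because it rises with inflammation. A recent infection could both boost antibody and move a deficient person above 30 ng/mL, making the replete group look better. After mild illness, however, ferritin generally settles within weeks, so only a few participants should be misclassified, too few to shift the comparison much. The likely excess of women in the deficient group is covered by the adjustment for sex.

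The comparison should therefore show no meaningful difference in either assay, with an adjusted geometric mean ratio near 1. Assuming a rough standard deviation of 0.5 log10 units and 65 people per group, the 95% interval would extend about 1.5-fold either way, or somewhat more after adjustment. That would be the correct result under the stated supposition. It should be described as similar current antibody levels in a vaccinated, widely exposed population, since these late sera do not isolate the original vaccine response.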